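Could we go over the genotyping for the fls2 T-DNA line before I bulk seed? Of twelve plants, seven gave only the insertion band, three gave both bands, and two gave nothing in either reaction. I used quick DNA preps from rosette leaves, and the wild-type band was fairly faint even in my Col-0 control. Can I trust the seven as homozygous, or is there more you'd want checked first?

I wouldn't trust them quite yet. Your homozygous calls rest on a missing wild-type band, and that reaction barely worked in Col-0, so heterozygotes could easily be hiding among the seven. The two blanks are either failed preps or wild types you missed. If the parent was heterozygous, you'd also expect only about three homozygotes in twelve.

Re-extract from a small young leaf using an Edwards prep with isopropanol precipitation and a 70% ethanol wash. Get the gene-specific pair working strongly on Col-0 first, using 35 cycles, a minute per kb and an annealing gradient of about 52 to 62 °C. Try the template diluted 1:10 too, since quick preps carry inhibitors. If the band stays faint, order new primers flanking the insertion.

Then rerun the seven with the two reactions in separate tubes, alongside Col-0, water and one of your heterozygotes. The heterozygote is the key control, because it shows you can detect a single wild-type copy.

Meanwhile, let the plants set seed and harvest each separately. For a final check, grow about 20 progeny from each keeper in 100 nM to 1 µM flg22, beside Col-0 and untreated controls. A true fls2 knockout family will be uniformly insensitive, whereas about three quarters of a heterozygote's progeny will be stunted.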